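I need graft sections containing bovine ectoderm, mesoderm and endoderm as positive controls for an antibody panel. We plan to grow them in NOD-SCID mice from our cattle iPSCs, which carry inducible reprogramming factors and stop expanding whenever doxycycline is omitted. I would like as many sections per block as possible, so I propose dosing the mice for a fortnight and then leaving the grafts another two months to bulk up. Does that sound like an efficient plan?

Cells that stop expanding without doxycycline may make grafts that shrink without it, so those two months could cost you most of your sections. Build the bulk during dosing instead. Continue until a graft is almost 10 mm wide, within approved limits, which may take some seven weeks. Then remove the drug and fix the tissue a week later, when all three lineages may already stain.

Record the width daily, and take the graft immediately if it halves or declines to 5 mm. Those records also test the schedule, which is borrowed from sparse porcine evidence.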